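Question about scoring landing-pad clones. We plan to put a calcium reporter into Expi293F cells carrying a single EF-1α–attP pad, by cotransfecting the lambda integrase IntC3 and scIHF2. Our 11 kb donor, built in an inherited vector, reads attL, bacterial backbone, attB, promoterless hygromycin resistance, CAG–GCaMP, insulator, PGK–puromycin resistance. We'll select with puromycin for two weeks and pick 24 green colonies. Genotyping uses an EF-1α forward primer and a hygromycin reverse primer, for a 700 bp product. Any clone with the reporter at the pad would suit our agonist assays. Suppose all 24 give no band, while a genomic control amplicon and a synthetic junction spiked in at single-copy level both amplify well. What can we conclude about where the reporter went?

The genomic control shows that the DNA amplifies, and the single-copy spike shows that the expected junction would be detected. Poor template and an insensitive assay are therefore unlikely. Two weeks of selection and colony growth also favor stable integration over lingering plasmid.

It is tempting to conclude that all 24 insertions are random. That is possible, since GCaMP and puromycin resistance have their own promoters and can work almost anywhere. But could the reporter be at the pad and still give this result?

Your primers assume that attP recombined with attB, placing hygromycin resistance directly after EF-1α. The donor, however, also carries attL. Wild-type lambda integrase is selective about partners, but IntC3 is an enhanced variant with relaxed requirements, and attL has the same crossover core along with arm sites that bind integrase. Recombination between attL and attP is thus a credible route.

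Follow that product along your map, taking the sites as pointing the same way. After EF-1α would come a recombined site, the whole bacterial backbone, attB, and only then hygromycin resistance and the reporter. Your primers would sit several kilobases apart, and a program designed for 700 bases would probably give nothing. The cells would still be green, puromycin resistant and suitable for your assays.

Hygromycin selection would not settle this, because the intervening backbone should leave those clones sensitive too. Small deletions could remove a primer site, but would hardly do so in all 24.

You can conclude only that the intended junction is absent, so the reporter's location remains unknown. Keep the clones and repeat the PCR with the EF-1α primer and a backbone primer close to attL and facing it, then sequence any product to confirm the junction. I am confident that calling them all off-target is premature, and I think attL entry has a good chance of accounting for some, though that remains unproven.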